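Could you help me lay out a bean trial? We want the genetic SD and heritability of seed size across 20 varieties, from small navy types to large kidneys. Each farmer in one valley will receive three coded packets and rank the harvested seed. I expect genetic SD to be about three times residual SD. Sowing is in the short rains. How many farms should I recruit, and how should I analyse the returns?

You'll be inferring the size of gaps from contests whose outcomes are almost certain. Such contests establish who wins, but only occasional reversals reveal by how much. The outermost contestants thus get enormous variances, and an analysis that trusts estimates according to their precision all but ignores them.

Your largest kidneys and smallest navy beans will be in that position. They supply much of the genetic variation, so in a small trial the standard two-stage analysis will tend to understate it.

About 30 farms per variety generally suffice when genetic SD is under twice residual SD. At your ratio you may need more than 100, which means upwards of 670 farms. Settle the number by simulating ranked trials at ratios of three and four, recording bias and failed fits.

For both simulated and real returns, fit a Thurstonian model with residual variance one, convert the covariances to quasi-variances q, and fit random variety effects by REML with weights 1/q. Plot q against the means. A U shape is normal, but exploding ends warn that the SD is too low. In that case keep every variety, and either add farms or report just the order.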